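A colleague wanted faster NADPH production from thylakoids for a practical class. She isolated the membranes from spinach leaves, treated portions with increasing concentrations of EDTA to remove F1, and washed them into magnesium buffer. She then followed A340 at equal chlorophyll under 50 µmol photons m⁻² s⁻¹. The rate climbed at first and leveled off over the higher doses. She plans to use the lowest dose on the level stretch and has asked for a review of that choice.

Her choice is sound. A level stretch like this can mislead when the membranes come from cyanobacteria and the light is modest. In those preparations, EDTA detaches the phycobilisome antennae along with F1, so falling light capture cancels much of the benefit of releasing the proton gradient. Purified antennae then have to be returned before doses can be compared.

These membranes came from spinach, however. Plants have no phycobilisomes, and their chlorophyll-binding antennae sit within the membrane, where an EDTA wash leaves them. There is nothing of that kind to add back, and matching samples by chlorophyll is a reasonable basis for comparison.

She should go ahead with the lowest dose that reliably gives the full rate. As in any such assay, she should subtract a dark control and use the early, linear part of each trace. For routine confirmation, she can add FCCP to a treated sample. If the rate rises no further, the gradient is no longer holding back electron flow, and the preparation is ready for class.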